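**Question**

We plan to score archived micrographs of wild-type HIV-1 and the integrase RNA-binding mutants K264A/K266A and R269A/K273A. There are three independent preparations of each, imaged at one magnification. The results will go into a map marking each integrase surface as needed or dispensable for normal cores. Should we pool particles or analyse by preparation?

**Best answer**

The analysis depends on the claim, because a mutation can disrupt several functions at once. That misleads when the whole phenotype is assigned to one of them. These substitutions impair binding to both RNA and host INI1/SMARCB1, so blaming RNA alone would overreach, even with normal folding, catalysis and LEDGF binding.

Your map, however, records only whether a surface is needed. That conclusion holds whichever partner is responsible, so the mutants suit your purpose without further binding assays.

Score the images blind, calculate the abnormal fraction in each preparation, and treat those as three replicates per genotype. If abnormal cores are reproducibly more frequent than in wild type, mark the surface as needed.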